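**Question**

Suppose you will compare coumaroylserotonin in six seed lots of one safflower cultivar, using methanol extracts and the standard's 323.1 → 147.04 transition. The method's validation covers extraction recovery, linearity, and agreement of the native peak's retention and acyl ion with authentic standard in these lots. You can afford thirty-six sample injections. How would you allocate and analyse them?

**Model answer**

Replication cannot repair a wrong identity, and naming a mixture's component by size invites one, because equally sized relatives pass for the expected compound. An albumin-sized plasma peak carrying an oligonucleotide drug, for instance, can persist without albumin, possibly through another protein.

Such confusion requires that nothing independent of size has been examined. In beer from Fusarium culmorum-infected malt, mass suggests coumaroylserotonin, but the fragment is cinnamoyl at 131.05 and the extra oxygen is on the amine. Here, retention and acyl ion both match the standard in the very material being measured, so the usual method applies.

Extract six independent subsamples per lot and inject each once, in random order. Quantify 323.1 → 147.04 against the standard curve, and compare lots by one-way analysis of variance.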